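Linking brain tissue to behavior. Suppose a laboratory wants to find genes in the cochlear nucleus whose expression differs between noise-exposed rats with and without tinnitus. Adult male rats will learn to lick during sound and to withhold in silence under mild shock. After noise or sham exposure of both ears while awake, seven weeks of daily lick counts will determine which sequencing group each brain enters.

Dropping the shock and sorting rats by their baseline cutoff risks mislabeling the tissue. On limited evidence, even shams exceed that cutoff in spaced, shock-free sessions, possibly from missing shock or missing practice. Instead, continue the mild training current on at most half of silent licks, up to ten per session. Tinnitus-like licking survives this daily schedule in many exposed rats, while shams stay suppressed. Give trained shams the same schedule and timetable. Assign brains from weeks five to seven, using the cutoff if shams stay within it, and their time-matched range otherwise.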